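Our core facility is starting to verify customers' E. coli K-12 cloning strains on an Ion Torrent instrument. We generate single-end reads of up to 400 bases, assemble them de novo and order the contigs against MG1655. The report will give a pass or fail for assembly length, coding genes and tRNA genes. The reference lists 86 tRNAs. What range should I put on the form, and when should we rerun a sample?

Start from about 46 tRNAs, because a range near 86 would fail good assemblies. Unpaired reads cannot bridge repeats longer than themselves. Contigs break there, and ordering can discard the short fragments left over. Many tRNAs sit in exactly these places, so a draft of nearly full length can lack half of them.

1. Decide whether you will scan all contigs or only the ordered sequence, and print that choice on the form.
2. Run your tRNA predictor on the reference with the same settings, so that annotation differences are not mistaken for assembly losses.
3. List the reference tRNAs in rRNA operons and in repetitive tandem arrays about a read long or longer.
4. Calculate the expected count as the reference total minus every gene on that list. This step matters most. Arrays tend to disappear whole, so keeping one copy of each gene leaves the target too high. The estimate is approximate because a few genes survive.
5. Align a draft to the reference, and refine the list according to which loci coincide with contig breaks.
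6. Process several trusted strains identically and centre your window on their median. Until then, use about 39–53. That range is not a validated threshold and applies to K-12 with 454 reads and Newbler, so your instrument and assembler need their own calibration.
7. Align any outlier to the reference before rerunning it. Losses at shared repeat breaks are expected, whereas a missing isolated tRNA in unique sequence deserves investigation.

Do not order more of the same reads to raise the tRNA count, since they will stop at the same repeats. Contig number is a better sign of inadequate depth. Normal length and coding gene totals do not imply complete tRNA recovery either. If a customer needs the full set, use reads that span the repeats.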